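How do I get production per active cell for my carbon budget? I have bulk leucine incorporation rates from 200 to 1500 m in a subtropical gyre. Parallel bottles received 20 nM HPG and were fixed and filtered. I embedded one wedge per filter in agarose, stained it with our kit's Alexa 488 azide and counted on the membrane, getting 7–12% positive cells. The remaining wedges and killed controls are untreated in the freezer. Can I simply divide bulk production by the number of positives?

Recount before dividing, because your denominator is probably too small. Production per active cell is bulk production / (total abundance × active fraction), so missing half the active cells doubles the answer.

Plain azide alone can cost you that half. You also roughly doubled the background by embedding before staining, and the membrane adds its own glow.

Take the frozen wedges, controls included, and leave off the agarose. React them for 30 minutes, dark and at room temperature, in 300 µl of fresh copper click mix with 5–10 µM Alexa Fluor 488 **picolyl** azide. Wash three times and dry. Any embedding for CARD-FISH belongs after this point. Dry the wedges cell-side down on 3% gelatine-coated slides and peel them off, which leaves about a third of the background. Confirm recovery against your original DAPI counts.

Score at least 800 cells per replicate at one long exposure, with under 2% of killed cells passing your threshold. These effect sizes rest on little replication, so compare old and new wedges from the same filter. Some faint cells may still escape, which would leave your rate somewhat high.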